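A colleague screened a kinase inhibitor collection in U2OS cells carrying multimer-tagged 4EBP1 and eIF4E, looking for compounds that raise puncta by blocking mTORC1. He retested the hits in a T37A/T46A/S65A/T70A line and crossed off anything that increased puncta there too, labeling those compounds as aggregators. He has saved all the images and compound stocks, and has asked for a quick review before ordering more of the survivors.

The crossed-off compounds may include his best inhibitors. In this multivalent reporter, the four-alanine mutant still gains puncta when mTORC1 is blocked. It is not locked on, so activity in both lines is no reason for rejection. He should restore those hits and proceed as follows.

First, he needs a 4EBP1 with all its serines and threonines converted to alanine. Converting the RAIP docking motif to alanines is another route, although less well examined. The replacement qualifies only if the fraction of cells with over ten puncta is equally high after 12 hours in vehicle or 50 nM Torin1, at matched expression.

Second, he should look for aggregators with Y54A/L59A. This mutant disrupts eIF4E binding, so it should reveal clumping that an already saturated line would mask.

Third, he should classify every candidate by endogenous phospho-S6K and phospho-4EBP1 blots, since phosphatases also influence puncta.

Labs have not all seen the same behavior. Adding his four-alanine line to the Torin1 plate will show how much it responds in his hands.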